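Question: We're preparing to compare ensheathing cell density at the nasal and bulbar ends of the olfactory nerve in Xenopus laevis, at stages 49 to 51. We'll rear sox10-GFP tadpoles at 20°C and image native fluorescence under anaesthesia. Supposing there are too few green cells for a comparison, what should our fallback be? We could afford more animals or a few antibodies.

Best answer: With only one way of recognising your cells, you can't distinguish a rare population from a rarely labelled one. Enlarging the sample helps with the first problem. With the second, it just collects more of whichever cells the label happens to favour.

Pooling tadpoles could thus give you densities that are far too low, and a gradient belonging to some other population. In this nerve, sox10-GFP can mark only a few round cells, mostly near the surface, and anti-GFP doesn't bring out the missing sheath. Neither their identity nor the cause is known.

Spend the money on a vimentin antibody, which reveals the fusiform cells wrapping axon bundles, about 300 throughout each nerve. Electroporate dextran into the nose about three days before a one-hour fixation. Stain 300 µm horizontal slices at 1:250 for two nights at 4°C, and counterstain the nuclei. Reslice full-thickness stacks at both ends and the middle, and count cells whose processes enclose labelled axons. Other groups' experience is mixed, so tally GFP and vimentin side by side in your first few nerves to see whether your line has this gap.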